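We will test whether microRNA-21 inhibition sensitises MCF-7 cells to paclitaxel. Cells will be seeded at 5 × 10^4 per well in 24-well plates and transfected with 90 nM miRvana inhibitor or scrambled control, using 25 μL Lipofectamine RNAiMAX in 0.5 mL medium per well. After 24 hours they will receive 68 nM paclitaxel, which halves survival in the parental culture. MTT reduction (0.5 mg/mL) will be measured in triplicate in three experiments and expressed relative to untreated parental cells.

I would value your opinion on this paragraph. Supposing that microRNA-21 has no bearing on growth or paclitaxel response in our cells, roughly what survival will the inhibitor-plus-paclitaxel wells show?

The detail that stands out is 25 μL of RNAiMAX per well. A 24-well transfection normally uses about 1–1.5 μL, so this is roughly twenty times the usual amount and makes up 5% of the medium. Cationic lipids damage membranes in a dose-dependent way. At an ordinary dose I would expect only a small loss of viability, but this much, left on the cells for a day, is likely to kill or detach a large share before paclitaxel is added.

Your normalisation carries that loss straight into the result, because untreated parental cells never meet the lipid. If the two effects are independent, survival will be half of whatever transfection leaves. For illustration, 40% remaining after transfection would give 20% after paclitaxel. I would therefore expect well below 50%, as a rough estimate 25% or less and possibly near background, even though microRNA-21 plays no part. The exact figure cannot be predicted.

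Scrambled-plus-paclitaxel wells should fall equally far, which would reveal that the apparent sensitisation is nonspecific. However, with so few cells left in either group, a real difference could also be missed.

Please check whether 25 μL is a slip or refers to diluted reagent. Otherwise, titrate around 0.5–1.5 μL, choosing a dose that retains viability and inhibits microRNA-21. Include lipid-only, scrambled and inhibitor wells without paclitaxel, and express each drug-treated group relative to its own drug-free counterpart.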